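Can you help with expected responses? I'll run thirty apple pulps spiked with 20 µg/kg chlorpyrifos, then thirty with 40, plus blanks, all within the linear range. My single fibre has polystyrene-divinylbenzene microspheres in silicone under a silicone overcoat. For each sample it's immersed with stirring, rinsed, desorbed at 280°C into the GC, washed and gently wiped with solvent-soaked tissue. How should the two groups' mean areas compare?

At fixed extraction time, temperature and stirring, I expect the fibre to collect an amount proportional to the chlorpyrifos concentration, even short of equilibrium. Binding to pulp lowers the available fraction, but should do so equally at both levels in comparable samples.

My main question is whether the fibre stays the same, because all the higher spikes come later and any drift would enter the group ratio. Bare porous coatings foul in fruit pulp as sugars and solids stick and then bake in the injector. Here, though, the particles lie beneath smooth silicone, which passes chlorpyrifos while resisting those deposits. Rinsing before desorption and cleaning afterwards remove most of what remains. Silicone and cross-linked polystyrene-divinylbenzene should also tolerate brief desorptions at 280°C, although that is near the upper end of their usual range, and gentle wiping should cause little wear. To erase the difference, average sensitivity would have to halve between the groups. Even a ratio of 1.8 needs a 10% loss. Some slight drift is plausible, but I see no reason to expect a severe decline over about sixty cycles with this coating and cleaning routine.

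I also consider carryover, since chlorpyrifos is hydrophobic and the sorbent retains it well. Hot desorption followed by washing should leave little behind, and the blanks will reveal any residue. Moreover, nearly every sample follows another at the same concentration, so a small fractional carryover would scale both means similarly and barely affect their ratio.

I expect the 40 µg/kg group to give about twice the mean area of the 20 µg/kg group, after subtracting any signal from unspiked pulp. Interleaving the levels, or repeating a 20 µg/kg sample at the end, would cheaply confirm that the response held steady, but my prediction remains approximately 2:1.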